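When a dye-bearing guide RNA fails to light up its target in a zebrafish embryo, it is easy to blame the targeting sequence. Yet that guide can work without dye. Placed on the end that the Cas13 protein grips, the dye probably upsets folding or recognition. Even a small appendage can change what a molecule touches.

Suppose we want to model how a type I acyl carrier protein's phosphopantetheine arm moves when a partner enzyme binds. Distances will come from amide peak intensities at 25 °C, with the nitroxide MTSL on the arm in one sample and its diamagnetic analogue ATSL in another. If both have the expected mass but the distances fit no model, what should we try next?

Two different appendages are being treated as interchangeable, although each can favour its own contacts. The arm corresponds to the guide, and ATSL to the dye, except that ATSL probably creates a contact, docking the arm on the protein. Should that divide a reference peak, using one component would inflate the intensity ratio and overestimate the distance, and a sound model might be rejected.

ATSL can indeed restrain the arm in two long-lived states, doubling the most useful peaks despite a single mass, though the evidence covers one protein. A guide's dye can be moved, but this label must stay on the arm, so change the reference. After collecting all paramagnetic data, reduce the MTSL sample with fivefold excess ascorbic acid for two hours at 25 °C. Confirm unchanged pH and single, fully recovered peaks, then remeasure and refit.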